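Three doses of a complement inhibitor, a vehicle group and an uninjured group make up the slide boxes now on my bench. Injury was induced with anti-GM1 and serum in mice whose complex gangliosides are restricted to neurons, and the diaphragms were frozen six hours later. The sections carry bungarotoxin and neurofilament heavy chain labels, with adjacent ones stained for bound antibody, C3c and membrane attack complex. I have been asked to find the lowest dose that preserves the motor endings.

The picture on each slide forms after complement punctures the terminal and its cytoskeleton starts to come apart. Freezing at six hours can catch the remnants before they are cleared. A plot of coverage against dose might therefore be flat simply because remnants cover endplates too.

So my vertical axis should be percentage normal, calculated for each mouse as 100 × normal / (normal + fragmented + absent). Only an ending with distinct, uninterrupted branches enters the numerator. A string of separate dots is fragmented and counts as damage, as does an endplate with no stain.

I'll fix example images from pilot tissue first, then sample at least 100 endplates per animal by bungarotoxin, with doses hidden. Since the knife can also interrupt a branch, I must follow breaks in depth and learn what uninjured sections look like.

After decoding, I'll plot every category, confirm comparable antibody binding, and see whether the scores track complement deposits. The evidence behind this readout is slim, so those checks matter. It also won't tell me whether the damaged endings would have recovered.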